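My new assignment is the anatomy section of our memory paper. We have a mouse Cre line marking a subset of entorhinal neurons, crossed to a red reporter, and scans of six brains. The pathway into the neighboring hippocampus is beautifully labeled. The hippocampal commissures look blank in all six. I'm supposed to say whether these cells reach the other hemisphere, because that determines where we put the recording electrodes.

What would I see if they did cross? Possibly these same pictures. A reporter can light up tightly packed axons and leave thin, scattered ones invisible, so my beautiful pathway is no sensitivity control for the commissures. Looking at the far hippocampus won't help either, since its own red input would mask anything arriving from across the midline. All six brains share these weaknesses.

I need a much stronger label that starts on one side only.

1. I'll inject a Cre-dependent AAV into one entorhinal cortex, choosing green to contrast with the reporter. I'll start with 200 nL of AAV2-CAG-Flex-ArchT-GFP, which labels membranes, and allow three to four weeks for expression.
2. I'll include large injections and log each animal's result beside its injection size. A small one could easily miss the cells that cross.
3. I'll target medial and lateral entorhinal cortex in separate animals, because source areas may differ.
4. I'll image serial sections through the opposite entorhinal cortex, starting at the mirror position, then the opposite hippocampus and the commissures. Terminal branches can show up even where I can't find the crossing.
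5. I'll verify that green cell bodies are also red and sit only in the intended layer and hemisphere. Otherwise, I can't assign the axons to our population.

For now, my draft will read, "Commissural axons were not detected with the reporter, which leaves a contralateral projection possible." Even calling the projection minor would go too far. If the virus also shows nothing, I'll list the areas and injection sizes, and seek independent support from single axons reconstructed after biotinylated dextran amine labeling.

I don't know how often reporters miss pathways, as the evidence is limited to one line. Comparing red and green in my sections will test ours, though it won't tell me what fraction of the cells cross.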